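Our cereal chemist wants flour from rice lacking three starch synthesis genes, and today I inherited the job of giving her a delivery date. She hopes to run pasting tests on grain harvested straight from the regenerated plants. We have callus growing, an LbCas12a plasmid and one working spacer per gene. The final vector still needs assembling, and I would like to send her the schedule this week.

Her date depends on biallelic edits in all three genes, since surviving functional alleles will segregate into the grain. Although Cas12a processes compact arrays, one with only terminal ribozymes can edit poorly even from its own strong promoter. I will therefore put hammerhead and HDV ribozymes around every crRNA and drive the tandem units from a maize ubiquitin promoter separate from the nuclease's. I need both features. Since results vary between labs, I will sequence all three targets in our regenerants and count fully biallelic plants before promising any flour.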